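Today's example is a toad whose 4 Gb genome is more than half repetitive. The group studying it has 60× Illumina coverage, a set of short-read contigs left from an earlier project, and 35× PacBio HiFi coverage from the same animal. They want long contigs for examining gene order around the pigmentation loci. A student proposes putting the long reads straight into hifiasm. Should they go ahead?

Ask yourselves how the overlaps between long reads will be found. When those reads are noisy and only about tenfold deep, a hybrid assembler such as DBG2OLC uses short-read contigs as anchors. A contig made from collapsed repeats can then tie together reads from unrelated places. In that setting you would plot contig depth against length and retain only contigs above about 300 bases in the single-copy band, even if that meant giving up most of them.

Now look at what this group has: thirty-five-fold HiFi coverage. Those reads are plentiful and accurate enough to be overlapped directly. The old contigs never enter the calculation, so they cannot mislead it, and filtering them would accomplish nothing.

So the student is right. Run hifiasm on the HiFi reads, and then do the ordinary checks. Compare total length with the expected genome size, look at missing and duplicated BUSCO genes, and map the Illumina reads back to inspect pairing and depth. If those hold up, move on to the pigmentation loci.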